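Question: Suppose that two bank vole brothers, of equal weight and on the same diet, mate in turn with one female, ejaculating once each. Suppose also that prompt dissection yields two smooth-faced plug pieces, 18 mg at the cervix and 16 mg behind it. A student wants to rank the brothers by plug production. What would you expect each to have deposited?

Model answer: The weights describe fragments, whereas the ranking concerns producers. These correspond only if the material parted exactly where one contribution ended, and substances that harden together need not do so. Smooth faces are no proof.

In bank voles, the cervical fragment can be a blend from both males, with only some of the second male's plug lying behind. If it includes x mg of his material, he accounts for 16 + x mg and his brother for 18 − x mg. Anything above 1 mg reverses the apparent ranking. The first brother may also have lost an unknown amount before dissection.

Neither deposit can therefore be stated. The student should record both pieces and the 34 mg total, and enter the individual masses as missing. To rank the brothers, she should rest them for at least a week, mate each alone with a separate female, and weigh those plugs.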